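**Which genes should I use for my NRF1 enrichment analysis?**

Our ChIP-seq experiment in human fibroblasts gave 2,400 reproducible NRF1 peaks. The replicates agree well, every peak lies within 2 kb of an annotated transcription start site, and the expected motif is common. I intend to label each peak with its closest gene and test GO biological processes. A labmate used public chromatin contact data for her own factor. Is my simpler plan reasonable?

**Best answer:** Yes, it is. Closest-gene labeling runs into trouble when many peaks are more than 5 kb from a start site, because enhancers can reach past neighboring genes. In that situation you would use supported enhancer-gene links, leave the enhancer boundaries unextended, and still give all unlinked peaks to the closest gene so that catalog gaps did not erase signal.

Your peaks all fall within 2 kb of a start site. Even a map containing contact data would treat them as promoter peaks and assign them by distance, so building one would change none of your labels. Go ahead as follows.

1. Make sure the peak coordinates and gene annotation use the same genome build.
2. Take each peak's summit or midpoint and find the closest transcription start site. Measure to the start site, since the closest gene body can belong to a different gene.
3. Assign the peak to that gene, retaining all 2,400 peaks.
4. Test GO biological processes with a method that accounts for how much sequence belongs to each gene. Poly-Enrich is suitable, and its definition covering 5 kb around start sites contains all your peaks. Keep genes without peaks in the analysis, because they supply the comparison.
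5. Correct for multiple testing and report terms with FDR < 0.05, along with the annotation version and assignment rule.
6. Look at the genes behind the leading terms. Related GO terms share many members, so several hits may describe a single finding.

Read the output as a description of the processes whose promoters NRF1 occupies in your cells. Occupancy alone does not prove that expression depends on the factor, which you would need a perturbation to establish. For the question you asked, you have no need to download contact maps or generate any.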